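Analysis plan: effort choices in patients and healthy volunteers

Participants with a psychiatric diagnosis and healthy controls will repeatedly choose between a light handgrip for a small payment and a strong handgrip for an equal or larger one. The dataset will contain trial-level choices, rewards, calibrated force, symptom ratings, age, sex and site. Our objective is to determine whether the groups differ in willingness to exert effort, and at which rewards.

Before comparing groups, we will plot each participant's proportion of hard choices against reward. Always-hard and always-easy responders will be flagged separately, counted by group and compared using Fisher's exact test.

Always-hard responders can be about three times as common among patients. Pooling can then make patients appear more willing at low reward while concealing a high-reward deficit in the remainder. Normal random effects may not absorb this subgroup. Because findings vary between laboratories, we will establish its frequency here.

We will fit a mixed logistic regression with group, reward, their interaction, age, sex, site, and participant intercepts and slopes. The primary fit will include everyone, and the secondary fit will omit always-hard responders. Both will provide group contrasts with confidence intervals at each reward and for high minus low.

Exclusion selects on the outcome, mechanically lowering the mean more in the group losing more such responders. If the fits disagree, we will therefore report two findings: the frequency of inflexible responding and the group difference among flexible responders.

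We will also compare flagged and unflagged participants on symptoms and force, adjusting for diagnosis, and examine symptom associations in both samples.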